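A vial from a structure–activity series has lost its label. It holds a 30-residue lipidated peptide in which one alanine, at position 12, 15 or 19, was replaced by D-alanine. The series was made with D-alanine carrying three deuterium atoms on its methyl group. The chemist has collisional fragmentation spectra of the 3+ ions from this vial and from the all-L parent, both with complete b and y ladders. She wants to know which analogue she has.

A fragment's mass is the sum of its residue masses plus fixed terminal groups. Inverting a residue leaves that sum unchanged, so an ordinary D-residue must be located through intensity differences, chiefly gains in normalised y²⁺ signal. That is when precursor charge becomes critical, because a 3+ ion can fragment thoroughly yet hide a site that 4+ reveals.

Here, however, the D-alanine carries three deuteriums. Every fragment containing it is heavier by 3 × 1.0063 = 3.019 Da, or 3.019/z in m/z at charge z. The position is recorded in mass, so the existing 3+ ladders are sufficient.

Let the labelled position be p. The ion b(k) contains residues 1 to k and shifts when k ≥ p. The ion y(n) contains the last n residues and shifts when n ≥ 31 − p.

Match both ladders within 10 ppm, taking care to use monoisotopic peaks, and find the first shifted member of each. Position 12 predicts b12 and y19, position 15 predicts b15 and y16, and position 19 predicts b19 and y12. Label the vial according to the pair observed. No further acquisition is needed.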